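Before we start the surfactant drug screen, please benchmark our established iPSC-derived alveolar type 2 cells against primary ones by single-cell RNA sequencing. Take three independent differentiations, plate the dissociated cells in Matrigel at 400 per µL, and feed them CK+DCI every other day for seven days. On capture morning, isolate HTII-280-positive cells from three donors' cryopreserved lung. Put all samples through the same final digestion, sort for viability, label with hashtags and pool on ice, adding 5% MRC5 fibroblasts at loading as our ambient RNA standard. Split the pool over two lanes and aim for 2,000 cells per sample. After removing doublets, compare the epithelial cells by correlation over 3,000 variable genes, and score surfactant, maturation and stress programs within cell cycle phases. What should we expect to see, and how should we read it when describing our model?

I expect our cells to be recognisably type 2 but to cluster apart from the adult ones. They should express NKX2-1, SFTPB, ABCA3 and NAPSA, probably with lower and patchier SFTPC, much less SFTPA1, SFTPA2 and MHC class II, and more cycling cells. Seven days after plating in medium containing CHIR and KGF, they are being driven to expand, while the donor cells should be largely quiescent.

Proliferation could masquerade as immaturity, but scoring within phases deals with much of that, with G1 providing the useful comparison. Ambient RNA worries me more in principle, because primary cells carry so much SFTPC message that leakage into the pool could make ours look better than they are. The MRC5 cells sit in the same suspension and shouldn't express surfactant genes, so their counts give me that background directly. They will be easy to recognise by their transcriptomes and won't enter the epithelial comparison.

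Pooling across both lanes keeps lane effects separate from cell source, and about 6,000 cells per lane is a manageable load with hashtag doublet removal. The shared digestion narrows handling differences, although thawing and isolation may still raise stress scores in the donor cells. I wouldn't read lower stress in ours as better health. Correlation over variable genes will emphasise whatever separates the groups, so a modest value needn't mean failed identity, and agreement among the donors supplies the yardstick.

I'll run the experiment as specified, treating the three differentiations and three donors as the replicates and reading surfactant expression against the fibroblast background. If the expected pattern holds, I'll describe the model as iPSC-derived type 2 cells that express a surfactant program but are transcriptionally less mature than uncultured adult cells under our culture conditions. That wording leaves open how much of the gap comes from origin or medium, and makes no claim about surfactant secretion.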